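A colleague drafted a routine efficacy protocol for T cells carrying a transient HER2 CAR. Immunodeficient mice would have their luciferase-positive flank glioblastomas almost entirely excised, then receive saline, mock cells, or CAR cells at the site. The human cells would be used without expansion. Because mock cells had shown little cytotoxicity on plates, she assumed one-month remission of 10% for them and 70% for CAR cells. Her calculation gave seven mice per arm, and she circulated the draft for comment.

The arithmetic is sound, but the 10% assumption is unsafe. Plate assays can miss the slow clearance that unexpanded T cells achieve in a resection bed. She should plan for 85–90% mock remission, which leaves even an excellent CAR almost nothing to improve.

The essential revision is to demote remission and test early tumor burden. CAR effects are expected on days 2–8, ahead of most control regression. She should standardize remnants with a postoperative imaging cutoff, rescan every second day through day 8, and analyze the change in log bioluminescence. Success should require outperforming both donor-matched mock cells and an added irrelevant-CAR arm.

Expanding the cells for roughly five days is also worth considering, since it tends to lessen background cures and graft-versus-host disease.

These planning figures have narrow support, and the timing comes from expanded cells given twice. Each donor therefore needs a pilot covering CAR persistence, mock regression onset, and the endpoint's standard deviation, σ. She can then prespecify the window and use 16(σ/Δ)² + 1 animals per arm for a target difference Δ.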